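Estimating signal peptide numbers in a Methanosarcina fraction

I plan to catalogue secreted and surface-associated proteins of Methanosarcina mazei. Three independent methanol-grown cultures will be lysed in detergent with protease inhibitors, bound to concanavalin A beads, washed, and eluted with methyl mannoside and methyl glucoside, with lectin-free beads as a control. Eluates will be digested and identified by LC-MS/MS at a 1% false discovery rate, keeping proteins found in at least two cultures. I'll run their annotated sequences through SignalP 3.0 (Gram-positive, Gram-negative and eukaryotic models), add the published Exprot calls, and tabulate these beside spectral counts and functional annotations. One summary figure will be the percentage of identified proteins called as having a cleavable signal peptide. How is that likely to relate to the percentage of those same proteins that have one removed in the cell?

The percentage depends on how well the predictors transfer to archaea and how many identified proteins are really exported. SignalP 3.0 has no archaeal model, and Exprot calls are also predictions. Archaeal signal peptides resemble the training sequences enough for many to be found, but uncleaved membrane anchors and other hydrophobic amino termini can be called too. Accepting any positive among four predictions accumulates these errors.

True positives may also be scarce. Concanavalin A applied to a whole detergent lysate recovers glycoproteins together with associated membrane complexes and abundant cytoplasmic proteins, and each identification counts equally. As a rough illustration, if 15 of 150 proteins are cleaved, missing a fifth loses only three, while miscalling 10–20% of the other 135 adds about 14–27. A true 10% then appears as roughly 17–26%. The 1% identification error is minor by comparison.

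The predicted percentage is therefore likely to overstate actual removal, possibly by twofold or more. It should be labelled as predicted and reported for each model separately. Semi-tryptic searches can test individual calls: a peptide starting at the predicted cleavage site supports removal, whereas one retaining the annotated amino terminus argues against it.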